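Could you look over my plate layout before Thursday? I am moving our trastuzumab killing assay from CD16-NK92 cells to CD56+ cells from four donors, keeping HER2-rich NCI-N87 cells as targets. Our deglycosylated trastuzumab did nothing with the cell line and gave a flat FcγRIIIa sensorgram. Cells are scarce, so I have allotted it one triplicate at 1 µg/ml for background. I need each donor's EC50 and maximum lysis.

Give that control a full titration, because donor cells can detect activity that both your earlier tests miss. Its curve may sit roughly 200-fold rightward and reach about 40% of parent lysis at your chosen dose. Subtracting that triplicate would then lower your maximum and turn low-dose values negative.

For every donor, run both antibodies from 0.0001 to 1,000 ng/ml in tenfold steps. Add effector-plus-target wells without antibody, and subtract their lysis from both curves before fitting. Your targets may behave differently, so accept the control as inactive only where it matches those wells.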